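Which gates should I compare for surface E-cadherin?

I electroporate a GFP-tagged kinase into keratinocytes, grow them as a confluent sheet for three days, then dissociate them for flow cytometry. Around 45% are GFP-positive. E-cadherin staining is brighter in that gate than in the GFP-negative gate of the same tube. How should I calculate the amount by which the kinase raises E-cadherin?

Electroporate separate cultures with GFP alone, at matching efficiency and density, and make those your baseline. Your negative cells spent three days touching kinase-expressing cells and sharing their medium. If they lost E-cadherin as a result, the positive gate would look brighter even though the kinase lowered E-cadherin overall. You could have the direction backwards.

Harvest, stain and acquire both cultures identically. For each independent electroporation, calculate mean fluorescence in the kinase sample minus that in the GFP-only sample for three gates:

1. All live single cells give the overall effect, which you report first.
2. GFP-negative cells give the effect on neighbors.
3. GFP-positive cells give the effect in expressers, including any influence of surrounding cells.

Don't substitute a ratio of the two tubes' positive-to-negative ratios, because it still treats exposed cells as a reference.

Support for neighbor effects is thin, and your negative gate may contain former expressers. You can check by coculturing dye-labeled, never-electroporated cells with each population. If negatives demonstrably match across cultures, your within-tube comparison is reasonable.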